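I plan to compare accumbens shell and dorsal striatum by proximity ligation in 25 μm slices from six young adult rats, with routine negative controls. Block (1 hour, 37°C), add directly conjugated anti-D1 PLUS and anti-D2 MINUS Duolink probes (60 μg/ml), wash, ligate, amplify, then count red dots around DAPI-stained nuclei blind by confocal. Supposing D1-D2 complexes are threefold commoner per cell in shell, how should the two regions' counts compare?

Let's start with what makes a dot. We need a PLUS and a MINUS probe within a few tens of nanometres, so that a DNA circle can be ligated and amplified. Only a fraction of complexes will be detected, but that fraction should be similar in two striatal regions processed together, so it cancels in our ratio.

Could we be counting autofluorescence, stuck detection reagent or single probes instead? To pull a threefold difference down to twofold, a shared background would have to equal the entire true dorsal signal. Young adult rats have little lipofuscin, a lone probe cannot template the complete circle, and direct conjugation removes secondary antibody binding to rat IgG. Stuck reagent would show in our negative controls. Background that large is unlikely, and we would see it.

We could also undercount if dots merged in the shell. However, most striatal neurons predominantly express one receptor or the other, so we expect fairly sparse dots that confocal imaging can separate.

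So we should count roughly three times as many dots per nucleus in shell as in dorsal striatum, using the same counting radius and imaging depth and subtracting the control background.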